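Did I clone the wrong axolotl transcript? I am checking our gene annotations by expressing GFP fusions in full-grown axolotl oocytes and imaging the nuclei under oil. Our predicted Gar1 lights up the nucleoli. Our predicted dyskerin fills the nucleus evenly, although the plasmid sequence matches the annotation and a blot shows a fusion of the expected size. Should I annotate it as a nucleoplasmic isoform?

Hold off, because authentic dyskerin could look exactly like this. The nucleoli in those oocytes formed long before you injected, so you are measuring whether a newcomer can join them. A subunit of a stable core may find its sites filled by molecules that seldom leave, even while its partners come and go. In Xenopus oocytes, tagged Gar1 and Nhp2 accumulate in nucleoli, whereas dyskerin and Nop10 do not detectably do so. Yet dyskerin does accumulate in embryos.

Inject your unchanged construct into one- or two-cell embryos, with Gar1 in siblings as a control. The Xenopus starting range is 100–500 pg, which you should titrate to the lowest clearly visible dose. Image after gastrulation, going by stage because axolotls develop more slowly. Subtract background and divide nucleolar by nucleoplasmic intensity in unwashed nuclei. A ratio clearly above one rules out your proposed annotation.

Slow exchange is a plausible but unmeasured explanation, and I am extrapolating from frogs, so let this pilot decide. Putting more mRNA into oocytes is unlikely to settle anything.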